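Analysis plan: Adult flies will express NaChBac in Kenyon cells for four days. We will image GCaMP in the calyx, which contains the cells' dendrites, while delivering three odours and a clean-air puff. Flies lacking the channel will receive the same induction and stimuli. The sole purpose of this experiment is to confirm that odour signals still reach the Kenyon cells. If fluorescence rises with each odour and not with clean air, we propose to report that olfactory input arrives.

Dendritic imaging answers this question. It would mislead if used to judge firing, because after four days of adult NaChBac, Kenyon cell calcium in dendrites and axons looks normal despite strongly suppressed spiking. A claim about firing would need spike counts against injected current at that time point.

Our claim concerns only the arrival of input, which an odour-locked response demonstrates whether or not the cells spike. We will calculate calyx ΔF/F against the pre-stimulus baseline, compare odour trials with clean air, and report odour-locked responses as confirmation that the signal arrives.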